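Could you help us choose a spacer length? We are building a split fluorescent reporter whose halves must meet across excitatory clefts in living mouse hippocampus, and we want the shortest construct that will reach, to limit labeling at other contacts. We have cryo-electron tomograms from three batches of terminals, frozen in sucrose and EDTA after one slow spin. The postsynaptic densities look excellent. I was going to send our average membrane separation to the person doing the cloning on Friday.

Hold the order until you have split that average by postsynaptic membrane type. Terminals carrying only an open patch can have gaps nearly a third wider than intact synapses, about 40 versus 31 nm, even with excellent densities. You could build in up to 9 nm of needless reach.

1. Page through each volume and score the postsynaptic side as enclosed, open or undecidable before looking at its width.
2. Average each category within each batch. Enclosed partners should be close to native, so use them as your built-in control and see whether the open ones exceed them all three times.
3. Confirm the enclosed value on some intact synapses. If both categories are off, check your buffer, tissue and measuring procedure.
4. Design to the confirmed surface-to-surface gap, subtracting 4–5 nm if you measured from bilayer centers. The spacers must cover that gap minus the span of the reporter and its other extracellular parts.

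The widening is not established across protocols, so use your own measurements, and test spacers slightly either side of the estimate.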